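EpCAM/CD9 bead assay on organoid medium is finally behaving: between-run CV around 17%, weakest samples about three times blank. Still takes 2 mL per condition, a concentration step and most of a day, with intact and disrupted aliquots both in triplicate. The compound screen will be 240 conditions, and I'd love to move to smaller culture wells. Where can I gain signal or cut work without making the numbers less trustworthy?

I'd cut the disrupted replicates first, then gain enough signal to drop the concentration step. At three times blank, you don't yet have room to shrink the sample.

1. Run intact samples in duplicate, keeping disruption for plate controls and hits. That takes 1,440 wells down to 480 plus controls. Separate culture wells make the most informative duplicates.
2. Try two- to fourfold fewer beads, which can raise signal per bead, while still counting at least 50 per well. Capture overnight at 4 °C with shaking.
3. Titrate the detector for signal over blank, using a bright label such as PE. Adding CD63 and CD81 detection may help, but changes what you measure.
4. Test 0 to 15% Tween-20 against detergent-matched blanks. It may double or triple signal, probably by making more fragments carrying both markers, but that's uncertain for your vesicles. If it helps, treat samples and references identically. For disrupted controls, avoid Tween-20 and sonicate cold for about 20 minutes, checking that signal approaches blank.
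5. Use more organoids per volume, starting with 100 to 150 µL in 96-well plates for 48 hours. Clear the medium and assay 50 µL directly. If that's too weak, use 48-well cultures and plate-based ultrafiltration.
6. Include vehicle wells, a medium-plus-matrix blank and a frozen pooled reference on every plate. Measure viability too, since toxicity can mimic altered secretion.

Before committing, compare about twelve conditions in both formats, including your weakest. Look for preserved ranking, CVs under 20% and signals still at least three times blank. Confirm hits with the original protocol, and add each hit compound to reference vesicles to catch assay interference.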